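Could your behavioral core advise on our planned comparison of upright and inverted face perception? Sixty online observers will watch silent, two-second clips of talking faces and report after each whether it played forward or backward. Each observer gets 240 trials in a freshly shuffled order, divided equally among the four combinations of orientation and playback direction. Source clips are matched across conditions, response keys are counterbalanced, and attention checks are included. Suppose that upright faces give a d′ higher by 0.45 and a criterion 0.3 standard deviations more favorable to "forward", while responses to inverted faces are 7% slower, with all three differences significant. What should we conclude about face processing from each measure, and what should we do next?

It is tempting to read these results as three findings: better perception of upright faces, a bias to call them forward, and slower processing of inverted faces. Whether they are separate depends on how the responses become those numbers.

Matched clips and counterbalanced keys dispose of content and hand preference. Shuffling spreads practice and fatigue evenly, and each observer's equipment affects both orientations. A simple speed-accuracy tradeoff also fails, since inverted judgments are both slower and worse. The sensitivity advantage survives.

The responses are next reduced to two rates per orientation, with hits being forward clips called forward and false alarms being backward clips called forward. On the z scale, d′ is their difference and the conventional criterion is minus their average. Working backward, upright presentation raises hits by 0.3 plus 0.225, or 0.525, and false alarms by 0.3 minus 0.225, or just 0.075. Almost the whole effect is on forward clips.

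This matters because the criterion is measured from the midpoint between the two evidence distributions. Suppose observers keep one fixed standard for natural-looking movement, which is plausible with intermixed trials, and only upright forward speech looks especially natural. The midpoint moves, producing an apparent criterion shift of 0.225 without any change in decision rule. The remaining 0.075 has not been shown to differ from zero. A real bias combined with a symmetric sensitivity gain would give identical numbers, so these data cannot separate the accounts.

The fixed-standard account leans on the trials being intermixed, so could a real bias come from the mixing too? Observers are effectively judging whether a clip is normal, while a far more obvious kind of normality, being the right way up, changes unpredictably between trials. When unsure about the motion, they may let upright stand for "forward". Counterbalancing keys cannot prevent this, because the association is with the meaning of the answer. On either account, the criterion difference could depend on the trial order.

The slowing is also ambiguous. Weaker evidence can take longer to judge, but orientation switches on about half the trials, and if readjusting to an inverted face costs more than readjusting to an upright one, that alone lengthens inverted responses. These are possibilities, and a dataset containing only shuffled trials cannot exclude them.

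It is reasonable to conclude that upright orientation improves discrimination of playback direction. The criterion and timing differences should be reported as possibly produced by interleaving. Next, randomly assign new observers to the shuffled design or to separate upright and inverted blocks in counterbalanced order, keeping 240 trials and random playback direction, and test the design-by-orientation interaction for each measure. The d′ advantage should persist, while any difference that shrinks with blocking owes at least part of its size to the procedure.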